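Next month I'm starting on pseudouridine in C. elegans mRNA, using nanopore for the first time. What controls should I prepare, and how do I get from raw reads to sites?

Your most useful control is an unmodified transcriptome, made by in vitro transcription of cDNA from the same strain and stage, because it reveals false calls. Start it now, as it takes the longest. Add a synthase mutant such as pus-1 if you want to assign sites to an enzyme, and use known rRNA sites as a rough positive control.

Prepare three biological replicates of synchronized, well-washed worms. Extract with TRIzol and freeze-thaw cycles, treat with DNase, and poly(A) select from about 50 µg of total RNA to get the 300 ng or so needed for SQK-RNA004. Use one PromethION RNA flow cell per sample, or MinION for a pilot on abundant transcripts.

Basecall the POD5 files with Dorado's sup and pseudouridine models, which needs a good GPU. Align to WBcel235 with minimap2 using -ax splice -uf -k14. The MM and ML tags are easily lost here, so use samtools fastq -T MM,ML and minimap2 -y. Then sort, index and run modkit pileup.

Score each site as its modified fraction minus the unmodified control's rate for the same 9-mer. Start by keeping sites with at least 30 reads, a score of 10% and a clear excess over the control in at least two replicates, excluding strain variants. Don't require U-to-C mismatches, which can be nearly absent at real sites with this chemistry, or count C calls as modified, since they may be variants or mismapping. The mismatch isn't necessarily weak everywhere, so check it at your known rRNA sites. Take one sample all the way through first, and confirm a few sites with a bisulfite or CMC assay, reserving high confidence for those with independent support.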